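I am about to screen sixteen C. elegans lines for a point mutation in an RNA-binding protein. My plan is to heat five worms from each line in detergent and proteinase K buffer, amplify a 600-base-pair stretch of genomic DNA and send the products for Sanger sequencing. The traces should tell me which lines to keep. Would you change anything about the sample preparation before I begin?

Worms heated in detergent and proteinase K before shearing yield plenty of RNA, but it is degraded. That is why work needing intact RNA uses worms chilled in RNAlater and bead-milled in RLT. Your traces will come from genomic DNA, for which heated lysis is the right preparation, so change nothing. Digest the worms as usual, heat-inactivate the proteinase K and add the lysate directly to your PCR. Clean up and sequence the products, then keep the lines showing a single mutant peak at the site.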